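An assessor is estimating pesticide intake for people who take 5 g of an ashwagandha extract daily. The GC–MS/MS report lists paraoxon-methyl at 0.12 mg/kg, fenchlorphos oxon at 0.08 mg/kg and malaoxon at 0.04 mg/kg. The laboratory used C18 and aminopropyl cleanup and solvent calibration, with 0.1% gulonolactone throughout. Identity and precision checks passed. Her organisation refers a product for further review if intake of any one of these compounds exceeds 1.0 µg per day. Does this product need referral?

Question 1. Can she simply multiply the reported concentrations by the daily dose?

No. That gives 0.6, 0.4 and 0.2 µg per day, which looks reassuring, especially if she assumes that matrix makes oxons read high. However, paraoxon-methyl and fenchlorphos oxon can read about half their true level in herbal extracts against solvent standards. Having gulonolactone in both does not ensure equal response, because protectant and matrix together may cause the suppression. Identity and precision checks can still pass.

Question 2. What should she conclude for now?

She should treat those two compounds as not yet quantifiable. Provisional doubling gives about 1.2 µg per day for paraoxon-methyl and 0.8 for fenchlorphos oxon, so referral may be needed and she cannot clear the product. The evidence is narrow and the mechanism unproven, so these are only estimates. Doubling does not apply to malaoxon, or to results already compensated by matrix-matched calibration, standard addition or a labelled analogue.

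Question 3. How can the laboratory supply dependable concentrations?

1. Check the cleanup in ashwagandha matrix. Aminopropyl eluted with ethyl acetate after C18 is a reasonable start, whereas PSA or bare silica can lose analytes.
2. Prepare solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at equivalent levels bracketing 0.20 mg/kg, the concentration corresponding to her threshold. Run triplicates with and without protectant, and subtract unspiked responses.
3. Calculate the matrix effect, B/A − 1, preparation recovery, C/B, and apparent recovery, R = C/A. Low B/A calls for different calibration or protectant, and low C/B for different preparation.
4. Require R of 70–120% and RSD of at most 20%. Revalidate every analyte after changing the protectant, since some benefit from it.
5. For failures, try protectant-free injection, matrix-matched calibration or standard addition, and verify with an independent spike at 0.20 mg/kg. Until then, measured/R remains an estimate.

She can then recalculate intake from the requantified concentrations.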